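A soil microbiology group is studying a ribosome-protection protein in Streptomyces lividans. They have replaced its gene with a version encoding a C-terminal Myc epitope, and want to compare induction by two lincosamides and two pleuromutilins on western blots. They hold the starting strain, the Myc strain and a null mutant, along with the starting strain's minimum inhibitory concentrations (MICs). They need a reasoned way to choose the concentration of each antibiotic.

An MIC depends on how well a particular protein counters a particular drug. Adding Myc changes the protein, possibly by different amounts for close analogues, so no drug can vouch for another.

For each antibiotic, call the starting, Myc and null MICs P, T and K. Native protection then factors as

P/K = (P/T) × (T/K).

The first factor is the loss from tagging, and the second is the protection retained. Knowing P fixes neither. Hence, measure all three strains together on all four drugs, in twofold steps from K to 2P, repeating any single-step difference.

Following induction requires a protein that still protects, so T/K must be well above one throughout, although no cutoff is established. P/T need not equal one unless native activity is the question. If T approaches K, redesign the tag.

The blotted cells stop growing at T, so a dose of P/4 stops them whenever P/T reaches four. Therefore, scale each dose series to T and check growth and blots together. Likewise, compare derived mutants with T, and check native dose dependence using the starting strain's transcripts.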